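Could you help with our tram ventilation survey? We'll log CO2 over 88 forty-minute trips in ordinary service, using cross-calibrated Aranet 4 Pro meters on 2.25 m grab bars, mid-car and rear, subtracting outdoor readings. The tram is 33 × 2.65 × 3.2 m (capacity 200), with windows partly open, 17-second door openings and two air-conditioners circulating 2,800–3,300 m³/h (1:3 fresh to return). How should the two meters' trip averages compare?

I'll start with how quickly the air moves. The tram encloses roughly 280 m³, so taking 2,800–3,300 m³/h as the total flow, the air-conditioners turn over one cabin volume every five to six minutes. A quarter is fresh air, giving about 2.5–3 air changes per hour before I count windows and doors. Air is therefore recirculated several times faster than it is mechanically replaced, and about seven volumes circulate per trip.

My main question is whether uneven seating could create CO2 pockets. The tram is long, so I wouldn't expect instant mixing from end to end. But to separate the trip averages substantially, one area would need to stay much more crowded or less ventilated for most of the forty minutes, while exchanging little air with its neighbour. The meters are only about half a tram apart, and supply jets, acceleration, open windows and passenger movement all stir the open cabin. Crowding also shifts between stops, so I expect brief local differences that mostly average out.

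I also wonder about direct breath or door draughts reaching a sensor. At 2.25 m, both meters are above passengers' heads, where exhaled air is already diluted, and 17-second door openings should cause only short dips.

I therefore expect closely similar outdoor-subtracted trip averages at mid-car and rear, typically within some tens of ppm or around 10% as a rough estimate. Both should rise and fall together with occupancy, and differences between busy and quiet trips should far exceed the difference between positions.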